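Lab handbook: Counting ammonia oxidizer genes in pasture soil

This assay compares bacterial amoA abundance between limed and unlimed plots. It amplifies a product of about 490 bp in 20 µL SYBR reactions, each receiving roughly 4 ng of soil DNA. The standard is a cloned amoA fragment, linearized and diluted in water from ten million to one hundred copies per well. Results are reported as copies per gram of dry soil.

1. Put non-target DNA, such as pUC19 checked for primer sites, into the master mix for every well at 0.05 ng/µL final (1 µL of 1 ng/µL per reaction). Without it, the nearly DNA-free standards can amplify this long product less efficiently than soil extracts, inflating counts severalfold.
2. Pilot 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and typical extracts. Keep the lowest dose that aligns their efficiencies. The evidence comes from one laboratory, and some mixes do not respond.
3. Judge each well by its own amplification curve, because an acceptable standard curve can hide the mismatch. Export fluorescence without baseline subtraction, let LinRegPCR estimate baselines, and fit log10 fluorescence against cycle over four to six exponential cycles.
4. Calculate percent efficiency as 100 × (10^slope − 1). Require 70–110% and agreement between standards and soils, since reading one from the other assumes equal efficiency.
5. Confirm negative blanks and unchanged melt peaks, because the added DNA must not create products.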